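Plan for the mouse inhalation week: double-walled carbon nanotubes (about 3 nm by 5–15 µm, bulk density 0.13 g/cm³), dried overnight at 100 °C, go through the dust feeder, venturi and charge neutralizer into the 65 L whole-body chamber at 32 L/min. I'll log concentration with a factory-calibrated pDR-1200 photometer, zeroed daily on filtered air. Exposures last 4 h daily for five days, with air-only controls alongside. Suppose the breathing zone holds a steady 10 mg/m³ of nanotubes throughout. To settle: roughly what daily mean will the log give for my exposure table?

The obvious entry is about 10 mg/m³ each day, since the concentration is steady and the photometer is calibrated and freshly zeroed.

However, the pDR-1200 measures scattered near-infrared light and converts it to mass using a factory calibration against mineral test dust. For the log to read 10, the nanotube aerosol would have to scatter about as much light into the detector per milligram as that dust does.

There is little reason to expect that. The dust consists of compact, weakly absorbing grains with a density near 2.6 g/cm³. Dry-dispersed nanotubes travel mostly as black, porous tangles. Strong absorption and their very fine structure tend to lower the signal, while their large area per unit mass tends to raise it. The balance depends on the agglomerates leaving the venturi, which neither the tube dimensions nor the bulk density specifies. An error of severalfold is plausible, and I can't fix its size or even be sure of its direction from these details.

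Nothing in the plan removes this bias. Zeroing corrects the baseline but leaves the slope untouched, averaging for four hours only reduces noise, and the air-only controls contain no nanotubes to calibrate against.

Weighing will settle it. Collect a breathing-zone filter sample during each exposure. At 2 L/min for 240 minutes, it will draw 0.48 m³ and collect about 4.8 mg, which is easily weighed. Divide the blank-corrected filter concentration by the photometer mean for the same period, and use that factor to rescale the day's trace.

The raw daily mean therefore cannot be predicted to be 10 mg/m³, however steady it looks. The exposure table should carry the filter concentrations, with the photometer used to show stability over time.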